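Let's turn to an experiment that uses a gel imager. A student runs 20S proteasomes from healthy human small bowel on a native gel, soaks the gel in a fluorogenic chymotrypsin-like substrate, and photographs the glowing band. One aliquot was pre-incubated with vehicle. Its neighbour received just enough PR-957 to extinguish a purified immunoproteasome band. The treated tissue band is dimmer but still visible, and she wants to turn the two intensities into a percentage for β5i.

Notice that the tissue is small bowel, but the dose was set on pure immunoproteasome. Bowel is rich in intermediate proteasomes, which run in that same band. One of them, β1–β2–β5i, needs more PR-957 than the other β5i particles. So some of the glow she would call standard proteasome may be β5i that she hasn't finished inhibiting.

What should she do? She should run purified β1–β2–β5i, checked for absence of β5, alongside the other three subtypes and her sample. She titrates from about 10 nanomolar to 10 micromolar, keeping loading and pre-incubation equal and the signal linear. Then she takes the dose that darkens this intermediate's band while sparing the standard band.

For each preparation, inhibition I is one minus treated intensity over vehicle intensity. Her share is (I_sample − I_standard)/(I_reference − I_standard). Immunoproteasome gives her the bottom of the range, and β1–β2–β5i gives her the top.

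The evidence here is slim and doesn't come from tissue, so she should also immunodeplete β5i and see whether the resistant band fades.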